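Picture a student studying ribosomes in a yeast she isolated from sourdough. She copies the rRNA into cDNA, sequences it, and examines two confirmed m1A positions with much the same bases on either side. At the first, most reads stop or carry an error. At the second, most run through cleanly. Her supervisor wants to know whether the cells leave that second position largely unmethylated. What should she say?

She should say that she can't tell yet. A clean read has two possible origins: an ordinary adenosine, or an m1A that the enzyme copied correctly. How often that second thing happens depends on the site, and similar neighbours do not make it equal. Two positions with identical methylation can look strikingly different. Her quiet site might even carry more.

Some of you will suggest calibrating with short oligonucleotides of matching sequence. But those tell you how the enzyme behaves on oligonucleotides, and native rRNA may respond differently. We suspect folding, although that is unproven and the evidence for unequal detection is itself narrow.

So here is how she checks. She treats each background-corrected signal as a floor, assuming stopped and full-length copies are recovered equally. From the same RNA preparation, she isolates a fragment containing each site, digests it, and measures nucleosides by LC-MS against an isotope-labelled standard. The m1A-to-A ratio, times the adenosines in that fragment, gives occupancy with roughly ten percent error. Those are the numbers she can compare.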